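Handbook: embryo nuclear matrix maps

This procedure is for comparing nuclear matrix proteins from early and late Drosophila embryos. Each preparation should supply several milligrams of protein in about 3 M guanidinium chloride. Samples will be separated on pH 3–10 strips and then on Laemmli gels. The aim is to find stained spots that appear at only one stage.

1. Identify the first separation. Plentiful fly matrix extracts can skip cleanup for qualitative SDS-PAGE alone, with the resulting aggregate flushed from the wells. Here, the strips mean isoelectric focusing comes first.
2. Precipitate the protein and wash the pellet, because molar salt prevents focusing, however much protein you have.
3. Dissolve the pellet in urea-based rehydration buffer, which keeps proteins soluble at low ionic strength.
4. Focus, equilibrate and run the second dimension normally, since the guanidinium is now gone. Keep the cleanup for every sample.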